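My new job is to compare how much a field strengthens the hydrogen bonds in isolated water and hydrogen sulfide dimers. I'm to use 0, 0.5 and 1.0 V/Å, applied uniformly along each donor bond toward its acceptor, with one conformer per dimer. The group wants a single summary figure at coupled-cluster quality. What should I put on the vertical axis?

I need a yardstick that keeps its meaning across two systems while both are being distorted. Any individual length or vibration reflects just one part of an energy surface, and that part may respond quite differently from the overall stability.

Contact length would shortchange water, whose H···O distance hardly moves over this range even once binding increases. Bending frequencies would be worse: they go blue for water and red for hydrogen sulfide as both bonds strengthen. I might announce opposite effects where the direction is the same.

The axis will therefore show the change in binding energy, D(F) − D(0), where D is the two monomer energies minus the dimer energy, all at the same field. Each monomer gets its own optimization with its dipole aligned, and all energies will be CCSD(T), extrapolated from triple and quadruple zeta. A supporting panel will carry the donor O–H and S–H stretching shifts, with monomer controls; a growing red shift would corroborate strengthening, though S–H should shift slightly blue at 0.5 V/Å. At 0.5 V/Å I expect water to red-shift while binding slightly weakens, and my caption will go by D.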